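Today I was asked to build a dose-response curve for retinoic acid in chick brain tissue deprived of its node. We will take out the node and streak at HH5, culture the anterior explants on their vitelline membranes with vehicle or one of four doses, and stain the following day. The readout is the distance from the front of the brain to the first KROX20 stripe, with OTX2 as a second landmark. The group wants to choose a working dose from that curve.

My ruler only works if the front of the specimen is still the front of the brain. The operation divides the neural plate. Left open and loosely confined, its halves fold separately, collide and protrude backwards, often leaving OTX2 in patches behind KROX20. I could mistake that displacement for a drug effect, so every dose needs the same protection against it.

1. In filter-paper culture, I'll cut just ahead of the node and emerging axial mesendoderm, back along both sides of the streak past the prospective neural plate, then diagonally outwards and backwards through the area opaca.
2. I'll lift out the excised tissue and clear yolk and saline from the explant and nearby membrane.
3. With an eyelash knife, I'll press the sides together until they meet along the midline.
4. I'll burn small membrane spots at about 250°C, close to the edge and around the entire explant. The extraembryonic tissue spreads, so a wide or incomplete ring won't do.
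5. I'll confirm contact, record orientation and incubate for about 24 hours.

Steps 3 and 4 matter most, and I need both. The evidence is illustrative, with no measured inversion rates or burn distances. Before adding drug, I'll find a spacing that keeps the slot shut without scorching. Vehicle explants should heal with OTX2 ahead of KROX20, and tightly confined intact embryos should pattern normally. I'll investigate reversals by time-lapse imaging and log failed closures at each dose, in case the drug affects healing.

Every explant gets a CHORDIN co-stain, with positives analysed separately. Perhaps a third may lack KROX20 at this stage even untreated, so I'll allow spare embryos and record absence as its own outcome. Any claim about the node will also need stage-matched explants that retain it. Then I can fit the curve to distances from healed, CHORDIN-negative specimens.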